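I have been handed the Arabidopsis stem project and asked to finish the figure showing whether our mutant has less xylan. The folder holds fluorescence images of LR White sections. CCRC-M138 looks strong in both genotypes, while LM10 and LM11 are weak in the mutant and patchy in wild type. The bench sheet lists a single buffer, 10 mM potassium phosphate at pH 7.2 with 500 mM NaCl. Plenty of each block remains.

Wild-type xylem ought to label well, so I cannot trust these LM images yet. Both troublesome antibodies are from rat, which tempts me to blame their secondary. But they also went through a CCRC buffer salty enough to make LM binding inconsistent. Another control at 500 mM would not separate those explanations.

I will mix the same phosphate with 5.84 g/L NaCl, giving 100 mM, and run replicate neighboring sections in each buffer. Every wash and the secondary diluent must match the assigned salt. I will match the block and primary diluent too, as a precaution. Lots, dilutions, timing and exposure stay fixed, with wild-type and no-primary sections in both sets.

If low salt restores specific signal, I will redo both genotypes that way and record it, keeping CCRC-M138 at 500 mM. If wild type is poor in both, I will examine the antibodies. If only the mutant stays weak, I can claim fewer accessible epitopes, though not necessarily less xylan. Nobody has established 100 mM as optimal, so I am treating it as a working value.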